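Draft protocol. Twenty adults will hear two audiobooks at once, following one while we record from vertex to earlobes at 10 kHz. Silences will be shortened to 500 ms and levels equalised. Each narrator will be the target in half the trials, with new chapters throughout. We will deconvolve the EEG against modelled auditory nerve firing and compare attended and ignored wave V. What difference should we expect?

Comments. The draft identifies a source by its latency alone. However, deconvolution can place a large, slow response at lags where it never occurred, and a small peak then inherits whatever lies beneath it.

Here the slow activity is cortical, evoked when a narrator stops and restarts. Half-second pauses are enough, and attention changes the response. Expect a shift that begins before zero lag and could make equal brainstem responses look unequal. Its sign and size must come from your own data. New chapters add another false difference, since even one narrator's recordings evoke unequal responses. Revise as follows.

1. Present each chapter once attended and once ignored, counterbalancing the order.
2. Find silences over 490 ms in each narrator's separate track.
3. After filtering and epoching, zero the EEG during all of them, even when the other narrator is speaking. Keep the timing intact.
4. Derive both responses from that same masked EEG.
5. Plot long negative lags, and compare the 4–9 ms maxima only once the baselines agree.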